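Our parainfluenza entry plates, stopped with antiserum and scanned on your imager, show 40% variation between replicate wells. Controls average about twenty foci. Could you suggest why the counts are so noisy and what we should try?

Low counts probably explain a good part of it. At twenty foci per well, random sampling alone gives a coefficient of variation of about 22%. If your 40% is also a CV and holds across plates, there is additional noise, most likely from handling.

- Raise the inoculum about fivefold, aiming for 80 to 120 separate foci after the stop. This cuts sampling noise to about 10%. If foci merge, fix earlier or use larger wells.
- Check washing and cell loss. Look for bare patches in the scans, add liquid gently down the wall, and never let wells dry. Dispense virus from one well-mixed dilution.
- Tighten the timing. Uneven warming or antiserum addition matters most while entry is rising steeply, so use prewarmed medium and a multichannel pipette, and avoid the outer wells. If stopped controls have far fewer than half the foci of unstopped wells, you may be stopping too early. Escape time depends partly on the antiserum, so run a time course with yours and stop near half-escape.
- Check the counting. Syncytia can be split or merged by software, so hand-count about ten wells and rescan one plate. Disagreement points to imaging or analysis, which may be fixable without repeating the experiment.

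For the next run, use six to eight replicates each of stopped and unstopped wells at similar final counts, plus a time zero stop. Noise only in stopped wells implicates timing or incomplete neutralization, while noise in both points to cells, pipetting or counting. If virus is limiting, sum four or five wells per condition.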